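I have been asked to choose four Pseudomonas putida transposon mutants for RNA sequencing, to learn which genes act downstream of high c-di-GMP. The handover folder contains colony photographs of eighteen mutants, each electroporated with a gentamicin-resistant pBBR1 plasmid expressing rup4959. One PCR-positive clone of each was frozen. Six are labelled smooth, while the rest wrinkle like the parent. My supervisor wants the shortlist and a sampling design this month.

The usual move would be to shortlist straight from the photographs, but that assumes every clone has a working cyclase. Electroporation has reportedly rearranged pBBR1 plasmids carrying rup4959, while conjugation did not. A broken copy can still give resistance and a PCR band, so I could spend the sequencing budget on cells whose c-di-GMP never rose. The evidence is qualitative and comes from one laboratory, which means I must check our material myself.

I will first rebuild the panel from plasmid-free stocks by triparental mating, adding wild-type and empty-vector controls.

1. I will grow recipients overnight at 30°C, and the E. coli donor and pRK600 helper at 37°C, each with its antibiotics.
2. I will pool 0.75 mL of each partner, pellet, rinse, and resuspend in 50 µL LB. This goes on a 0.45 µm filter on plain LB agar overnight at 30°C.
3. I will wash the cells into 10 mL M9 buffer and plate dilutions on LB with 100 µg/mL nitrofurantoin and 50 µg/mL gentamicin, checking that no parent grows alone. Chloramphenicol would let the helper survive.
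4. I will streak at least 50 exconjugants per strain on selective LB and tally their morphologies under the stereomicroscope after 48 hours at 30°C, keeping every type. One frozen clone cannot reveal a mixture.

Any smooth candidate then has to earn its place. I will recover its plasmid and compare the whole sequence with our stock. I will also grow it without gentamicin, find sensitive colonies, confirm plasmid loss by extraction, mate again, and score another 50. If these all wrinkle, the earlier plasmid was probably faulty and I will drop the candidate. If they stay smooth, I will complement the disrupted gene.

The RNA sampling design can wait until I know which mutants pass.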